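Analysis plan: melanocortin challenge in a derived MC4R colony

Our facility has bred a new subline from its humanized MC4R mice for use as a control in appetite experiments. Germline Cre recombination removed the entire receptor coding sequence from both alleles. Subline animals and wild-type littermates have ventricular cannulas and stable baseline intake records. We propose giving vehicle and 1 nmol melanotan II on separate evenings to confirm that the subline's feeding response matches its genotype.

We will proceed with the customary dose. Strong stimulation misleads when a receptor is present and the question is whether its sensitivity is normal, because excess agonist can compensate for reduced potency. That question requires a dose near the wild-type threshold alongside a higher one. Here the coding sequence is gone, so there is no weakened MC4R for extra agonist to rescue. A high dose is sufficient to check complete loss of function.

Each mouse will receive both treatments in randomized order, with intake allowed to return to baseline between sessions. Injections will take place two hours before the dark phase. We will normalize five-hour consumption to individual baselines and test the genotype-by-treatment interaction, accounting for repeated measurements.

We expect marked suppression in littermates and much less or none in the subline. If littermates fail to respond, we will check the peptide and cannula placement. Substantial suppression in the subline will prompt repeat genotyping and consideration of other targets, since melanotan II also activates other melanocortin receptors. No low-dose arm is needed.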